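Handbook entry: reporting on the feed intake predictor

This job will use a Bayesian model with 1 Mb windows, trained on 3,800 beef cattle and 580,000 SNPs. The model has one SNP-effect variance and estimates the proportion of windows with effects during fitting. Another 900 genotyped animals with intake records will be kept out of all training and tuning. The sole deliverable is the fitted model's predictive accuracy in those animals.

1. Confirm what is being reported. At around 150 SNPs per record, this kind of model can greatly overstate the proportion of windows with effects. That matters when the proportion will be interpreted or reused. Here the deliverable is accuracy in independent animals, which is measured directly whether the proportion is right or wrong.

2. Fit the model as planned and check that its predictions are stable across chains. Then freeze the SNP effects, so that validation records cannot influence them.

3. Predict the 900 animals by multiplying their genotypes by the posterior mean effects and summing. Keep the training allele coding, because mismatched coding corrupts predictions.

4. Correlate the predictions with intake adjusted for fixed effects. For accuracy on the breeding-value scale, divide by the square root of heritability, since records also contain environmental variation.

5. Attach a confidence interval and describe how the two groups are related, because relatedness affects where the figure applies.

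6. Report that accuracy for the full-panel model as fitted. This job needs no marker thinning or separate calibration of the proportion.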